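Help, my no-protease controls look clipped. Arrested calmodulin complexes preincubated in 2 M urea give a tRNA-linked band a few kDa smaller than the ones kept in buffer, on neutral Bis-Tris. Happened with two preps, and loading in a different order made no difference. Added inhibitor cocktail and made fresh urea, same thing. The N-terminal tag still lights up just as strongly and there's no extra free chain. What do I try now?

Your controls may not be clipped at all. Peptidyl-tRNA can run faster after incubation in moderate urea, even after SDS treatment. That fits your intact tag and lack of extra free chain, whereas a protease cut doesn't. The shift depends on the tRNA, but its mechanism is unsettled and it may differ between low-pH and neutral gels.

To check, digest both samples fully with RNase A and EDTA after the incubation, then rerun them beside untreated aliquots. If the released chains comigrate, the difference was in the tRNA, and you can compare each protease lane with a control at the same urea concentration. If the chains still differ, check that digestion was complete and load with matched urea and excess EGTA, since calmodulin's mobility depends on calcium even in SDS.

A tRNA clipped by RNase would also pass that test, so run extracted RNA on a denaturing gel too, looking for rRNA breakdown. If you see it and these are E. coli ribosomes, suspect RNase I, which sits latent on the 30S subunit and becomes active when urea loosens the ribosome. Add SUPERase-In at about 1 U/µL before the urea, as RNasin and protease cocktails don't block RNase I. Keep magnesium at 10 to 15 mM, use an EDTA-free cocktail and shorten the incubation. If you add calcium and used a nuclease-treated lysate, you could also be reactivating micrococcal nuclease, so compare with and without calcium.

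If RNA breakdown persists, salt-wash the complexes through a sucrose cushion or use ribosomes from an RNase I-deficient strain such as MRE600. Either way, confirm on a gradient that they remain 70S in 2 M urea before trusting the proteolysis results.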